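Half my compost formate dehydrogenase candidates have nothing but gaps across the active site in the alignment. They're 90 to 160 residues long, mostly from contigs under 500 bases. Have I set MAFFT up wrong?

MAFFT is probably fine, and these look like gene fragments. A 500-base contig encodes at most about 165 residues, whereas metal-dependent formate dehydrogenase catalytic subunits run to roughly 700 to 1,000, and the metal-independent type to about 400. Many fragments will simply miss the active site.

To confirm, look at a few in the alignment. Fragments should match one stretch well, with gaps running out to either end, and their genes should run off a contig edge (Prodigal flags these as partial). If a sequence aligns on both sides of the missing site, or is scattered in small pieces, search it against a broad database, as it may be misaligned or a different protein.

For a cleaner result, align full-length references first, keeping the two enzyme types separate, then run `mafft --addfragments fragments.faa --keeplength reference.aln > combined.aln`. Report candidates that miss the site as partial and unresolved, and use only those spanning it for claims about catalytic residues. Count the metal-dependent type only when cysteine or selenocysteine occupies the metal-ligand position, since the complex I subunit NuoG lacks that ligand but can match well elsewhere. You can still classify the partials tentatively with EPA-ng, including NuoG references, or try coassembling related samples for longer genes.

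Do check any that stop right at the active site with contig to spare. Many formate dehydrogenases have selenocysteine there, which gene callers often misread as a stop.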